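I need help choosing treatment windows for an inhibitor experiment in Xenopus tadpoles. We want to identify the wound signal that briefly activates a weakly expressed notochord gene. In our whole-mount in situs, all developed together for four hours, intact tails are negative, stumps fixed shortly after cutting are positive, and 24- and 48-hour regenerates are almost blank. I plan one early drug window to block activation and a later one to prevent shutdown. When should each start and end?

Those images cannot yet define either window. A constantly expressed gene could give the same pattern, since amputation lets reagents into the notochord and wound epithelium closes the route within a day. A drug that merely delayed healing might then appear to prevent shutdown. Establish the real time course first.

1. Test whether there is any activation to block. Fix intact tadpoles, cut the tails afterwards, and hybridize. Notochord signal with antisense but not sense probe shows that the transcript precedes injury.
2. Rework detection using the 24- and 48-hour regenerates, as everything downstream depends on seeing into these. Use proteinase K for 15 minutes, make all washes in PBS with 0.2% Tween last 10 minutes, and develop for approximately 24 hours in BM Purple containing levamisole. Four hours is too soon to declare them negative.
3. Pilot the digestion from 10 µg/mL at room temperature. Choose a concentration and temperature that expose notochord signal but preserve wound epithelium and blastema. Cut development back if matched sense controls gain color.
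4. Repeat the series with fresh amputations as positive controls, under both the old and new conditions. Let the extended ones saturate if necessary.
5. Verify any remaining rise or fall with a reporter line or with tissue sectioned before hybridization. Sectioning after staining leaves the bias in place. Quantitative RT-PCR is a useful overall check, although other stump tissues contribute RNA.

The longer procedure has only narrow, qualitative backing, so your pilot must show that it suits this probe. It may recover signal without making all stages equally permeable, which rules out whole-mount intensity as a measure of abundance across them.

If a change survives these checks, begin each treatment ahead of the confirmed transition and read the outcome on hybridized sections. If expression proves steady, there is no pulse to target, and you could instead ask whether regeneration requires the gene.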